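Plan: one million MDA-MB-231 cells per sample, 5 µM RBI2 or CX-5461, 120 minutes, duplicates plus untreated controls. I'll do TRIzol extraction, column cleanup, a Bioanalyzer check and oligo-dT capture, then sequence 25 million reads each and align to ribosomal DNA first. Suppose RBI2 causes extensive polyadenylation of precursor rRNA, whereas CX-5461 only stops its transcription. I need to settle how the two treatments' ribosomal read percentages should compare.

Oligo-dT will capture precursor rRNA once it is tailed. Some untailed rRNA will also carry over, but this comes mostly from mature ribosomes, which last for days and will barely change in two hours. Identically processed samples should therefore share a similar background, with duplicates showing its scatter. Extensive tailing adds captured material only with RBI2, including ETS and ITS sequences that mature rRNA lacks. CX-5461 reduces the precursor supply without adding tails.

RBI2 should give a clearly higher percentage of ribosomal reads, while CX-5461 should stay near the untreated background or slightly below it.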